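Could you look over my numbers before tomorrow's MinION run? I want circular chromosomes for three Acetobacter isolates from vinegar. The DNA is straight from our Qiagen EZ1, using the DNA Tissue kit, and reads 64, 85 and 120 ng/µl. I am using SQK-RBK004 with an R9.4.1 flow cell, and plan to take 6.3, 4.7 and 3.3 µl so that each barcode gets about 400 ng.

Give all three the same recipe instead: 2 µl of DNA plus 5.5 µl of water. Each of your volumes exceeds the 2 µl beyond which EZ1 elution buffer is said to impair the rapid reaction, with sodium azide a possible culprit. Chasing 400 ng could therefore cost you reads. You will have 128, 170 and 240 ng, and about 125 ng can deliver a circular chromosome, so go ahead without purifying. That ceiling is not firmly established. To verify it, put your original volumes and a bead-cleaned aliquot on unused barcodes.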